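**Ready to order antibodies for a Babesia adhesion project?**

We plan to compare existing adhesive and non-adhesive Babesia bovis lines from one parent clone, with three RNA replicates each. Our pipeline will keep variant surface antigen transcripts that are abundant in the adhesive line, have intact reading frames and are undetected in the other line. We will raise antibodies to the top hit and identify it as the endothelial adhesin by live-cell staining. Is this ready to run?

**Best answer**

Look at "undetected". It is a fixed gate, applied before any test of function. Gates designed around the clearest positives reject real examples that are less clear, and the survivors then seem to vindicate the design. Patch clampers face this with very small cells: electrical leak distorts their weak proton currents, so standard acceptance limits would probably discard many good recordings.

Your gate would delete an adhesin that a few cells in the non-adhesive culture transcribe. You could then attach its function to whichever surface protein remained.

There is a precedent, though a thin one, in rosetting Plasmodium falciparum. A var transcript can be unique to the rosetting line, with antibodies staining nearly every mature infected cell, and yet encode a passenger apparently displayed alongside the adhesin. That is grounds for checking in Babesia, where the outcome may differ. Before running, change the filter to "abundant and enriched", allowing low expression in the control. Make proteins and antibodies for every such candidate in one batch, and compare endothelial binding and inhibition of adhesion against irrelevant controls. Require those results to agree with staining before you name the adhesin.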